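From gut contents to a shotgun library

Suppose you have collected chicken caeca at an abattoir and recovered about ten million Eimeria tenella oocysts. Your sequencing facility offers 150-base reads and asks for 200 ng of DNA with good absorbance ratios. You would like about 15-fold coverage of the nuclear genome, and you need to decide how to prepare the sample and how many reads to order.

Ordinarily one extracts DNA while a sample is fresh, but here that can waste nearly the whole run. The extract may meet the facility's requirements while containing very little parasite DNA. Host and bacterial DNA probably persists through cleaning and needs weeks to decay. Aging the oocysts can turn well under onefold coverage into something near tenfold, so the third step matters most.

1. Clean the oocysts on harvest day and agitate them in 2% potassium dichromate at about 21°C.
2. On day three, check that about 90% have sporulated.
3. Continue incubating until about five weeks after harvest, because most of the improvement is still to come. If pressed, expect a little over two weeks to give around two-thirds as much coverage. Avoid early freezing, which should preserve the contaminants. Organellar reads stay minor, since sporulation multiplies nuclear genomes from two to eight and keeps pace with organellar replication.
4. Wash out the dichromate. Bleaching is a sensible extra, but do not rely on it to replace storage.
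5. Disrupt with 0.5 mm glass beads, beginning with three 30-second bursts, and extract.
6. Compare the yield with 0.5 µg per million sporulated oocysts. Far more than 5 µg here suggests foreign DNA.
7. Run a shallow pilot and calculate reads needed = target depth × 53 Mb ÷ (trimmed length × nuclear mapping fraction). Even aged material can be far from pure. Without a pilot, budget roughly 25 million reads for 15×.
8. After sequencing, check the mapped fraction and classify what did not map.

This schedule has a narrow evidence base. The mechanism is unconfirmed, and the effects of longer storage, refrigeration and rigorous bleaching are unknown. Check your own batch by extracting weekly aliquots and going ahead when qPCR shows stable parasite nuclear copies per nanogram.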